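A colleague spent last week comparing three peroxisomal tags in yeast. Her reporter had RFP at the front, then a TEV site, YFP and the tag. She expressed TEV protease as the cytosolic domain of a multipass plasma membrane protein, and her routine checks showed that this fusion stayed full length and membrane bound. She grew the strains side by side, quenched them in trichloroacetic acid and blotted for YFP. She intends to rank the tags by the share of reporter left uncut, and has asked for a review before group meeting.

Her analysis is appropriate. The question to ask of any such blot is whether the protease can still reach the reporter after import. With soluble protease it probably can, because peroxisomes accept folded proteins along with whatever is bound to them. Continued cutting inside would then erase the evidence of import and flatten the differences between tags. In that case she would need to image the location of RFP and convert brightness into an imported fraction using compartment volumes.

Her protease, however, is part of a protein embedded in the plasma membrane, and she has seen that it stays whole and attached. It cannot accompany a reporter into the peroxisomal matrix. Imported molecules are out of its reach, and the acid quench prevents cutting during extraction. The uncut share therefore reflects how often import came first.

She should finish in the ordinary way:

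1. Confirm that the protease fusion is equally abundant in the three strains and that reporter expression is similar.
2. Identify the uncut band from a strain without protease. Check that an untagged reporter is almost fully cleaved when protease is present, since otherwise uncut cytosolic protein would count as imported.
3. Measure the uncut band and the YFP-containing fragment on an unsaturated exposure, subtracting local background from each.
4. Calculate uncut/(uncut + cleaved) for every lane. Both bands come from the same lane, so modest loading differences cancel.
5. Compare the tags at a single protease level where both bands are measurable, raising expression if all three reporters remain nearly whole.
6. Repeat with independent cultures, and report the mean and spread for each tag.

She can present the tag with the highest uncut share as the fastest, treating the shares as relative scores. No change of readout is needed.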